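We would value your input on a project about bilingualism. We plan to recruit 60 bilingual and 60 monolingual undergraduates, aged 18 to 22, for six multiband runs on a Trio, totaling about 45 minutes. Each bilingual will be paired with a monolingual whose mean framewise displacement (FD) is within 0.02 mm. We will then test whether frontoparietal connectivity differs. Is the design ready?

Your pairs are matched on a single motion number. In undergraduates this age, magnitude leaves about half the variance across FD features unexplained, so partners can still differ in spikiness, frequency content and autocorrelation.

Keep the pairing, but also extract each run's FD level, variability, skewness, maximum, wavelet band variances and Hurst estimates. Average over the six runs, standardize, and compare language groups on the first five principal components. A difference would flag a possible confound without demonstrating bias. Fit the frontoparietal contrast using mean FD, refit with the five scores included, and report whether it survives.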